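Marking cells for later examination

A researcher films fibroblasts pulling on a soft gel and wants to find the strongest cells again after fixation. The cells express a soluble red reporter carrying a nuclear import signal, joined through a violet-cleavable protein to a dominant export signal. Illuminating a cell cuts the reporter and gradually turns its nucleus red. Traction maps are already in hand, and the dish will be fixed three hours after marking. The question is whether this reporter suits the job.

Keep the photocleavable reporter and mark the cells at 405 nm. Inserts such as PhoCl become doubtful when a load-bearing protein must disconnect within seconds, because tension does not ensure prompt separation. That task favors the reversible AsLOV2-Zdk2 pair. Although these cells pull hard, the reporter is soluble and carries none of their force. Its fragments have hours to separate, and an irreversible cut helps the mark last. Use the lowest exposure that gives recognizable nuclei at three hours, and check that marked cells remain healthy and unlit neighbors remain unmarked.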